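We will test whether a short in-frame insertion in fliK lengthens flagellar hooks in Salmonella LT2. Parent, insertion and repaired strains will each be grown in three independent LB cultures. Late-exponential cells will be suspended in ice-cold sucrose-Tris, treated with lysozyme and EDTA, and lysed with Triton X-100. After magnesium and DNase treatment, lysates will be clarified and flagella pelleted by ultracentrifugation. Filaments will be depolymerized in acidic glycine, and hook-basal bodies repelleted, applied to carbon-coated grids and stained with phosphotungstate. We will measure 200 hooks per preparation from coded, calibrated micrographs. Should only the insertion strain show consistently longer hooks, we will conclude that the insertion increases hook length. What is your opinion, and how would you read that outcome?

FliK helps determine when the export apparatus stops secreting hook protein, so an insertion could plausibly lengthen hooks. What needs examining is whether the preparation could make one strain's hooks appear longer without a real difference in the cells.

Acid treatment removes filaments while leaving the more stable hook and basal body intact. Leftover filament could be mistaken for extra hook, but the two differ in appearance, and the insertion does not alter either structural protein. Shrinkage in stain and magnification error should likewise affect all three strains similarly, since their hooks are built from the same FlgE.

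Selective recovery is a more serious candidate. A fliK defect can reduce filament assembly, and particles without filaments may pellet less efficiently, so the mutant sample need not represent its population as the parent sample does. Very long hooks may also break or tangle. These effects could distort the distribution, but losing filament-free polyhooks or breaking long ones would tend to understate lengthening. Preferential recovery of longer particles is unlikely to manufacture a consistent shift from the parent's narrow length distribution, especially when intact flagella sediment largely according to their filaments and basal bodies.

A secondary mutation acquired during construction is addressed by the repaired strain, which should retain any such mutation while regaining normal hooks. The insertion might act through FliK abundance, secretion or ruler length, or through neighbouring gene expression, but the proposed conclusion does not choose among those mechanisms.

The experiment should go ahead as planned. Consistently longer hooks in the insertion strain alone, with the repaired strain matching the parent, would justify concluding with high confidence that the insertion increases hook length under these growth conditions. The remaining risk concerns the exact size of the increase far more than its direction.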